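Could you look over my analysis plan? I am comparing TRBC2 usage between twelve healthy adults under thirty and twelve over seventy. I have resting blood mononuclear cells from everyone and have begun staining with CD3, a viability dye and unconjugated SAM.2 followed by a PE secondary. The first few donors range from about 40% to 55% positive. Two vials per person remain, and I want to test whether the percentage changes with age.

Add directly conjugated anti-TRBC1 (JOVI.1) to the same tube before comparing ages. Indirect SAM.2 staining can miss a third of TRBC2+ cells in one person and few in another, so your spread could be technical. Experience differs between laboratories, so test this on several of your donors.

1. Include TCRγδ and gate live CD3+TCRγδ− singlet lymphocytes. Verify that JOVI.1 stays bright and the secondary recognizes only anti-TRBC2.
2. Require two separate clusters, with only a few percent of cells outside them. Abundant double negatives beside a crisp TRBC1 population suggest missed TRBC2+ cells. Normalizing to single positives will not remove that bias.
3. If SAM.2 fails, validate JX1.1 or KFNM instead.
4. Compare ages using TRBC2+ cells as a percentage of all αβ T cells.

If no reagent passes, your healthy, resting cells permit a fallback, provided TRBC1 gives two clean peaks. Cut at the valley and report the negative percentage as inferred TRBC2. Do not extend that shortcut to patients, whose samples can contain misleading dim subsets or receptor-negative tumor cells.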